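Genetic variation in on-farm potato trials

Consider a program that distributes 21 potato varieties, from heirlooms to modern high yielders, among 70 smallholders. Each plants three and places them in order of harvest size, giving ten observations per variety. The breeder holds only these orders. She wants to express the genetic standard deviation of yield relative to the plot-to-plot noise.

The calculation has two stages. A Thurstonian model, with normal errors of unit variance and a reference fixed at zero, first estimates variety means. Their covariances are summarized as quasi-variances q. REML then fits mean = intercept + random variety effect + error, weighted by 1/q.

One might expect runaway winners and losers to exaggerate the genetic SD, since their means are extreme. Usually the opposite happens. With few upsets to anchor them, their variances become so large that their weights approach zero. The shortfall worsens as true spread increases and replication falls, even while the order stays dependable.

Replication is therefore the chief decision. Where genetic SD is less than twice residual SD, some 30 farms per variety are generally adequate. Wider spreads may call for upwards of 100. These benchmarks derive from simulations of a normal trait in one environment, with field support only at small ratios.

The breeder should inspect q against the means for exploding tails, then rerun both stages on simulated rankings with true SDs exceeding her estimate. If these are recovered poorly, she needs more farms before quoting an SD. Removing the extreme varieties would also cut the spread.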